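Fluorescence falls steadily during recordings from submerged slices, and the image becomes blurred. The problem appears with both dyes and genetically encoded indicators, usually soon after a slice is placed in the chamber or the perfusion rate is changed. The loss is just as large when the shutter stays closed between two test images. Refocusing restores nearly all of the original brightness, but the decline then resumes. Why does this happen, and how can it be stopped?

The slice is almost certainly drifting out of focus. Bleaching would need light and would not reverse with refocusing. The timing suggests that the tissue is settling, lifting or being pushed by the flow.

To confirm, focus on a mark on the chamber floor and repeat the two test images. If the mark stays sharp while the slice blurs, the tissue is moving. If both blur, suspect the chamber or microscope.

1. Secure the slice with a harp whose threads rest gently across it, and clear any bubbles underneath. Mounting it on a polylysine-coated coverslip also helps.
2. Allow 15 to 20 minutes for settling at the final flow and temperature, with matched osmolarity between holding and recording solutions to limit swelling.
3. Keep the flow constant, typically 2 to 3 mL per minute. Aim the inlet away from the slice, damp pump pulses, and adjust the suction to hold a steady bath level.
4. If the mark drifts too, preheat the perfusate and let the chamber and objective equilibrate, since flow changes alter their temperature. Check the chamber clamps and focus tension as well.

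For any remaining drift, refocus on a landmark between trials or use image-based autofocus. A hardware lock that tracks the coverslip will not follow moving tissue, and baseline subtraction cannot restore a blurred image.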